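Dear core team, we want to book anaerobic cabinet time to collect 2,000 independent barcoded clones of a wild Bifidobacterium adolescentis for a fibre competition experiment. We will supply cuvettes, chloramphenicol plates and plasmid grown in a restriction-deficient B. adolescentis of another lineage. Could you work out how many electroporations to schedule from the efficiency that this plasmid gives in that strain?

That estimate would carry a number from a cell that tolerates incoming DNA to one that may police it. A permissive host hides any mismatch in methylation. A restricting host can cut the unprotected sites, and probably some foreign methylated ones as well.

Your wild strain could thus yield far fewer clones than calculated, leaving the booking too short and the barcode pool too small.

Please don't budget for partial protection, as another lineage's methylation can perform worse than none. Unless you have evidence of matching patterns, send us plasmid from dam⁻ dcm⁻ E. coli. We will run three pilot pulses in the wild strain, each with 1 µg per 100 µL of cells, and count after two to three days. We will then divide 2,000 by the transformants per pulse and add a margin for duplicate barcodes.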